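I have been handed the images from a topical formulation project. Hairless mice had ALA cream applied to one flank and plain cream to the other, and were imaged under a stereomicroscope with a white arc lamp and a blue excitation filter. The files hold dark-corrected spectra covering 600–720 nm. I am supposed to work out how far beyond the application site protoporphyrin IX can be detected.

Each spectrum combines porphyrin emission, skin autofluorescence and any lamp light that slips through the filter and bounces back. Autofluorescence falls with wavelength, but leakage can rise and outweigh it, so forcing my baseline downward could hide the faint fringe.

I will fit nonnegative protoporphyrin and photoproduct spectra together with b₀ + b₁(λ − 660)/60, leaving both baseline terms unrestricted. I cannot assume a line suits skin, so I will examine control-flank residuals. My boundary will enclose pixels where the protoporphyrin amplitude exceeds its own 99.99% confidence half-width, about four standard errors.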